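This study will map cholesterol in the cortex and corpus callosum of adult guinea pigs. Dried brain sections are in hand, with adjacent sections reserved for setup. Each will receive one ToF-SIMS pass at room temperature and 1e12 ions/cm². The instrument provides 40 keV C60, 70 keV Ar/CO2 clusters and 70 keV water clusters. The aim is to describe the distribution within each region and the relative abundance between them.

**Ion and beam.** The primary measurement will be [M+H−H2O]+ at m/z 369.35, acquired with water clusters. Detecting cortical cholesterol is the main requirement, and water shows both grey and white matter clearly.

Low fragmentation alone will not determine the choice, because counts also reflect ejection and ionisation. Ar/CO2 lacks water's ionisation enhancement and can almost lose grey matter. It is expected to give less signal than the more destructive 40 keV C60, even after tuning. Greater sputtering by C60 is a possible but unproven explanation. C60 itself performs inconsistently between laboratories and can also miss grey matter.

**Tuning.** Cluster size will follow n = E / (ε × m), where E is beam energy, ε is target energy per mass and m is mean constituent mass. Water at 0.20 eV/u and 18 u requires about 19,400 molecules. Ar/CO2 at 0.35 eV/u and about 40 u requires about 5,000 constituents.

**Confirmation.** Because the expected ranking rests on one instrument model and little replication, all three beams will first be run on fresh areas of reserved tissue at matched dose. Five areas per region will be averaged for each beam, using yield = counts / (dose × area). A square 100 µm on each side receives 1e8 primary ions at the planned dose.

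**Decision.** Water will be retained if it shows cholesterol throughout the section. Higher C60 counts alone will not displace it, since relative abundance is an aim and water appears less affected by the matrix. Nearly blank cortex under another beam will be rechecked with water.

**Interpretation.** The corpus callosum-to-cortex ratio will be compared with independently measured concentrations before contrast is given a biological meaning.

**Scope.** Any negative-mode imaging of [M−H]− at m/z 385.35 will use water at 0.35 eV/u, or about 11,100 molecules. The positive-mode ranking will not be carried over to negative mode, frozen-hydrated tissue or depth profiles.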